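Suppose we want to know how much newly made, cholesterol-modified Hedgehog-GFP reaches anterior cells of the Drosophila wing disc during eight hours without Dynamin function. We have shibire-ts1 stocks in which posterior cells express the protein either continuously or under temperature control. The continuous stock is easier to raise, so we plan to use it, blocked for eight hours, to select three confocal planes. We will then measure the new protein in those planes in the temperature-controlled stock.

Most people would first focus on the bright cell outlines in the continuous stock and save those planes. To see why this falls short, consider how each image comes about.

Write the signal at depth z in a continuously expressing disc as C(z) = P(z) + N(z), where P comes from protein made before the block and N from protein made during it. GFP reports only the sum. A peak in C therefore need not be a peak in N, or in the signal I(z) from a freshly induced disc.

The two kinds of disc do differ. After eight blocked hours, continuous expression gives variable basal membrane buildup, perhaps of older or overexpressed protein, along with more apical puncta. Protein induced with the block reaches receiving cells too, but is mainly punctate, with no visible basal buildup even at 24 hours.

Now, the signal we want is I(z) summed over every depth. Three basal planes capture only the fraction f = (signal in those planes)/(signal in all planes). Every punctum above them lowers f, and the continuous pattern cannot supply a correction. The procedure follows from this.

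1. Keep tagged protein absent beforehand by raising shibire-ts1 larvae with Gal80ts-controlled expression at 18°C. Supply wild-type Dynamin and a fluorescent marker in the producing cells.
2. Shift to 32°C for eight hours, starting expression and the block together.
3. Prepare uninduced discs to establish background, and unblocked discs to show delivery with endocytosis working.
4. Image the entire thickness at about 0.5 µm intervals, expecting both apical and basolateral puncta.
5. Image several continuous and induced discs after the same block, with identical settings, and compare their basal membrane signal.

We therefore drop the three preset planes and measure arrival from complete stacks of the induced discs.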